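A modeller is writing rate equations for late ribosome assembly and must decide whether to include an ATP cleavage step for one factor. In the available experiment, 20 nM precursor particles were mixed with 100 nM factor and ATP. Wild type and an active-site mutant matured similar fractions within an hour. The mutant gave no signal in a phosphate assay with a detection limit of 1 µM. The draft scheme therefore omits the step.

The factor outnumbers the particles, so no molecule has to work twice. Consider what each assay then reports.

Let enzyme at concentration E, saturated with ATP, cleave with rate constant c and release products with rate constant r. A cycle takes 1/c + 1/r, giving steady phosphate output

v = Ecr/(c + r).

The fraction that has cleaved at least once by time t is

f = 1 − exp(−ct).

As r approaches zero, v vanishes while f is unchanged. Full rescue and a blank phosphate assay are therefore compatible with obligatory cleavage. Even releasing one phosphate per enzyme would give only 100 nM, a tenth of the detection limit.

The model consequently needs separate measurements. Estimate c from a single-turnover time course with alpha-labelled ATP and excess, saturating complex, denaturing samples to include bound ADP. Test necessity by comparing mature/(mature + precursor) in stalled particles after an hour with buffer, 1 mM ATP or 1 mM AMP-PNP. Analogue stimulation suggests that binding suffices, whereas failure is ambiguous. Follow departure as factor remaining per core protein. Meanwhile, keep binding, cleavage and release as distinct steps.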